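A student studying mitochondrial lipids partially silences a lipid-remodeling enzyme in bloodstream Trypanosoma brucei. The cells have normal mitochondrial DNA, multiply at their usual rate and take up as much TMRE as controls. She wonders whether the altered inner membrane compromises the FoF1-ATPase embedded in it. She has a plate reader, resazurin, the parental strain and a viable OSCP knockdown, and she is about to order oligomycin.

Question 1. Which inhibitor offers the best chance of revealing a defect?

Carboxyatractyloside does, by restricting ATP entry through the ADP/ATP carrier. Reserve ATPase capacity hides partial losses from growth and TMRE, and oligomycin responds weakly. With substantial subunit loss, expect roughly a twofold EC50 change for oligomycin, but potentially tenfold or greater for carboxyatractyloside.

Question 2. How should she make the comparison?

Because this is untested for lipid defects, she should first try both drugs on her OSCP and parental lines. After about four days of induction, she should expose induced and uninduced cells on a shared plate to ten concentrations, three times apart, possibly reaching millimolar levels. Each culture needs its own untreated wells. She then divides the uninduced EC50 by the induced EC50 and sets significance from parental log-ratio scatter.

Question 3. Would a large ratio prove ATPase damage?

It would not, because altered lipids could affect the carrier itself. She needs blue native immunoblots of FoF1, a carrier blot and safranin O measurements of ATP-driven polarization after permeabilization.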